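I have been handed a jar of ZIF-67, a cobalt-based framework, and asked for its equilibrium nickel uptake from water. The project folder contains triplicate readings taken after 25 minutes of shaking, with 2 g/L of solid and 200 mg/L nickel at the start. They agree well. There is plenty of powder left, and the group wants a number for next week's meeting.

Can I just convert those readings? That would assume nickel stays put once captured, but frameworks like this can change in water. Its relative ZIF-8 can take up copper and then give back a fifth to a quarter of its half-hour load, even with sorbent to spare. Findings differ between laboratories, and I cannot borrow that fraction for nickel. I can only conclude that my early value is no guaranteed minimum. Three flasks would agree just as well at a passing peak, so I need to check.

First, I will run replicates for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours. The late samples matter most. I will filter each immediately so that contact ends at the recorded time.

Second, I will calculate q = (C₀ − Cₜ)V/m, using the starting and sampled concentrations, liquid volume and initial solid mass. Complete removal would give 100 mg/g, which is merely a ceiling.

Third, I will graph dissolved nickel before fitting anything. If it dips and then climbs by more than the replicate scatter, nickel is being released.

Fourth, I will take equilibrium from several successive late points that agree within error, listing any peak separately as transient uptake.

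Fifth, if uptake falls, I will distrust the pseudo-second-order fit, t/q = 1/(kqₑ²) + t/qₑ. Its rate constant k and equilibrium uptake qₑ describe a curve that only rises. A bend in t/q against t would warn me.

Finally, I will compare diffraction before and after exposure, then weigh and digest the recovered solid to balance nickel and cobalt. If the phase has changed, the plateau belongs to the new material.

Until then, my slide will say "uptake at 25 minutes", and I will compare it only with values at similar times and nickel-to-sorbent ratios.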